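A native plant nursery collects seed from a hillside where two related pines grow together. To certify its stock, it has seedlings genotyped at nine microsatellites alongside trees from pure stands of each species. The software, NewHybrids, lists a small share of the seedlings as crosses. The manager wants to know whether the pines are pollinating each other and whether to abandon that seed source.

Microsatellite alleles arise as repeats are gained and lost, so isolated species can independently reach identical lengths. Across nine loci, a few coincidences make a pure seedling resemble a cross. If that happens with probability f, then N pure seedlings yield N × f apparent hybrids, and f can be around 0.1. It follows that only an excess is evidence of crossing. Estimate f by running simulated pure-stand offspring through the same analysis. Keep the crosses provisional until they clearly outnumber N × f, persist in Structure and in subsamples, and ideally show mixed ancestry at thousands of SNPs.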